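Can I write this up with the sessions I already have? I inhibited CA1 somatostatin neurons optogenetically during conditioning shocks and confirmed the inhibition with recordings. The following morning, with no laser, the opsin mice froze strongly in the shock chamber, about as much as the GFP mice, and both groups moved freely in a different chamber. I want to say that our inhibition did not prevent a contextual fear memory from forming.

Calling this inconclusive would be a mistake. Extra testing matters when laser-off freezing is low, because a memory acquired during silencing may need that silencing for retrieval. Reports vary between labs, so in that case you would check with off-on-off illumination in novel and training chambers, in counterbalanced order.

Your mice froze strongly and selectively without light, so natural cues already retrieve their memory. Report per-mouse freezing and the group difference with its confidence interval, and state that memory formed despite the inhibition you applied.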